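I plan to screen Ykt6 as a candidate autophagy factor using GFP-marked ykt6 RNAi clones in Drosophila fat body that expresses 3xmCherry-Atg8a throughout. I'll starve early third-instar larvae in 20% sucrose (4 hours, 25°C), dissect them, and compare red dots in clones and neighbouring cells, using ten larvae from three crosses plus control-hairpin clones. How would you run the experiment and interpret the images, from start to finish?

Atg8a is attached to forming autophagosomes and carried into lysosomes, where mCherry remains fluorescent. The reporter therefore shows autophagosomes as small, faint dots and autolysosomes as larger, brighter ones. Neighbouring cells provide a control with the same nutrition and handling.

Raise uncrowded, staged larvae and float them on the sucrose for four hours, keeping some fed siblings to confirm induction. Dissect in PBS and image promptly, using fixed, unsaturated settings and comparable focal planes. Outline cells using GFP without viewing the red channel, then measure dot number per area, size and intensity. Calculate a clone-to-neighbour ratio for each larva and compare these with the control-hairpin ratios, treating larvae as the replicates and checking that the crosses agree.

Loss of dots suggests impaired induction or formation. Many small, faint dots replacing large, bright ones suggest blocked fusion with lysosomes, which is plausible for a SNARE such as Ykt6. Enlarged, accumulating dots suggest poor degradation. Unchanged clones count against a role only if knockdown was effective.

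Could the hairpin be silencing something else? It would have to match another transcript well enough to deplete it, and that gene would have to affect autophagy. This is unlikely for a construct without predicted off-targets, so run the screen as planned. A consistent clone-specific change makes Ykt6 a good candidate, to be confirmed as usual with a non-overlapping hairpin or rescue and characterised with Lamp1 and Ref(2)P staining.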